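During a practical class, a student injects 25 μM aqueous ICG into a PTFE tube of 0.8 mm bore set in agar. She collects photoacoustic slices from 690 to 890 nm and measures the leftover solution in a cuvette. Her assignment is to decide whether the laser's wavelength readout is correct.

**What would simply comparing peaks get wrong?** It could blame the laser for a container effect. ICG adsorbs to PTFE and apparently aggregates, giving more similar band heights and, on limited evidence, about 20 nm of redshift.

**What should she look for first?** She should rescan beside identical tubes of absorbance-matched copper and nickel sulfate. A ring in the ICG alone indicates adsorption.

**How can she judge the readout?** She should multiply background-subtracted, whole-tube spectra by copper's absorbance-to-signal ratio at each wavelength. If nickel matches its cuvette spectrum, she should leave the readout alone.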